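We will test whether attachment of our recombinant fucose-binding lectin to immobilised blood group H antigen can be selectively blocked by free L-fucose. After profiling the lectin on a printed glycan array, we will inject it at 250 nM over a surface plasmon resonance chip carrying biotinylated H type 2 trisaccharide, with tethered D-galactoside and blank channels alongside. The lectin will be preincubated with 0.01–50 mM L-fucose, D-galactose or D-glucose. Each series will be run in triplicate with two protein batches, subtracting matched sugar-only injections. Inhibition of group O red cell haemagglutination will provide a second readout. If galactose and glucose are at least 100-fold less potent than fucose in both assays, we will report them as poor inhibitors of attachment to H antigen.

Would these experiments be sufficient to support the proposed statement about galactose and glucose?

The proposed statement is a narrow one, comparing free sugars as inhibitors of attachment to H antigen, and the experiments measure that directly. This matters because a lectin's failure to bind a tethered sugar can reflect the linker, surface density or fixed anomeric configuration. Had the authors relied on the array or the galactoside channel, I would question the inference. Here all three competitors are free in solution and meet the same lectin concentration and the same surface.

I considered whether the sugars could appear unequal for reasons unrelated to competition. Galactose and glucose will be judged at much higher concentrations than fucose, where their refractive index contribution could resemble continued lectin binding and conceal inhibition. The matched sugar-only injections and blank channel address this. Viscosity and osmotic effects should be modest at 50 mM and similar among the sugars at equal concentrations. Red cells take up glucose readily, but a dilute suspension is unlikely to deplete it appreciably, and the chip has no such sink.

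Multivalent attachment to a dense H surface could make any monosaccharide look weak. However, fucose faces the same obstacle and serves as the positive control, so avidity should affect absolute inhibitory concentrations much more than their ratio. Agreement with haemagglutination, where H antigen is presented on native membranes, would make a peculiarity of the chip unlikely. Triplicates with two protein batches guard adequately against an unrepresentative preparation.

The concentration range sets a limit on what can be shown. If galactose and glucose fail to reach half inhibition at 50 mM, a 100-fold difference is established only when fucose reaches it at about 0.5 mM or below. That is plausible for such a lectin, and the titration will reveal whether it holds. Since the authors make their statement conditional on demonstrating this margin, the limit should not lead them to a false claim. Nor does calling the sugars poor inhibitors imply that they cannot bind at all.

I am confident that these experiments, if they meet the stated criterion, are sufficient to support the statement. I recommend proceeding as proposed.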